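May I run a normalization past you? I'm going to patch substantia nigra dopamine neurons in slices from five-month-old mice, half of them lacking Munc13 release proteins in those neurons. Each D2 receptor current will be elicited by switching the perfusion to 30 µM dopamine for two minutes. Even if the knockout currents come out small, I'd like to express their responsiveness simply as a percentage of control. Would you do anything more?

An electrically evoked D2 current depends on release from whatever the electrode stimulates. In nigral slices from these knockouts, about half of that current is suppressed by an α2 adrenergic agonist, compared with a sixth in controls, which complicates claims about surviving release.

Your dopamine arrives through the perfusion line, so evoked release plays no part in the measurement and you need no adrenergic drugs. Average the cells within each mouse, calculate 100 × knockout mean / control mean, and bootstrap mice for the confidence interval. Go ahead as planned.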